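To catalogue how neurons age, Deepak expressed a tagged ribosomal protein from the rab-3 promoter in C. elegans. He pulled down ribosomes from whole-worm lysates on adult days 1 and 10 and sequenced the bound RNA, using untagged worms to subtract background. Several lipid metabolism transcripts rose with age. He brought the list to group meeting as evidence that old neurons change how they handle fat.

The day 10 sample was collected after rab-3 transgenes can switch on in the intestine, at around day 5. Deepak's rising transcripts could therefore come from newly tagged gut ribosomes, which untagged controls cannot reveal. Only a few constructs are known to behave this way, so he should stain for his tag at both ages, alongside age-matched untagged worms. He should also check whether intestinal markers rise in the pulldown and locate his candidates by in situ hybridization. Unless specificity holds in old animals, the changes belong to neurons, intestine or both.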